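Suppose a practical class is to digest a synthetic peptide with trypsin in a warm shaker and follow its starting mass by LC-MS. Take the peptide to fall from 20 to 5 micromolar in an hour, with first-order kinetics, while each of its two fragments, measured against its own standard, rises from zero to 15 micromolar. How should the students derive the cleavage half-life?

The starting ions disappear whenever the peptide's mass changes, so:

parent lost = peptide cut + peptide modified without cutting

The last term matters when full-length peptide oxidizes, as Elabela-32 does during incubation with rat neprilysin. Here, however, each cut yields one copy of each fragment, so 15 micromolar has been cut. The parent loss is also 20 − 5 = 15 micromolar, leaving zero for the last term.

The unmodified ions therefore measure cleavage directly. Calculate k = ln(20/5)/60 per minute, and report the half-life, ln(2)/k, as 30 minutes.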